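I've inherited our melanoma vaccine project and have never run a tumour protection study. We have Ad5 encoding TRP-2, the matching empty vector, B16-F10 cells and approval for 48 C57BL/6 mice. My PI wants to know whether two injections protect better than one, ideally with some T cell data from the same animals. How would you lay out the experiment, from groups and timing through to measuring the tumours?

I would use four groups of 12, injected on days 0 and 28: vaccine twice, saline then vaccine, vaccine then saline, and empty vector twice. The two single-dose groups separate dose number from time since vaccination. Don't use empty vector as their filler, because given first it raises anti-Ad5 immunity that usually weakens the vaccine and exaggerates the benefit of two doses. This varies between labs, so if your PI wants that control, check its T cell responses and protection against saline then vaccine. If you expect a modest difference, drop the vaccine-then-saline group and use 16 each.

Give around 10^9 to 10^10 particles intramuscularly in 50 µl, using mice of one sex, aged six to eight weeks and randomised within cages. Bleed around day 39 for intracellular IFN-gamma staining with TRP-2 180-188 peptide, so you can relate each animal's response to its tumour. Expect modest responses to this self antigen.

On day 42, inject 10^5 B16-F10 cells in 100 µl PBS subcutaneously into the shaved flank. Use mycoplasma-free cells in log phase, above 90% viable. Keep them on ice, resuspend often and alternate between groups, since viability falls during the session.

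Controls usually have palpable tumours within 7 to 14 days. Measure blind with callipers three times weekly, calculating volume as length × width²/2, and check daily once growth accelerates. Cull at your approved size, ulceration or welfare limits, and follow survivors for 60 days. Make time to endpoint your primary outcome, compared by log-rank test.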